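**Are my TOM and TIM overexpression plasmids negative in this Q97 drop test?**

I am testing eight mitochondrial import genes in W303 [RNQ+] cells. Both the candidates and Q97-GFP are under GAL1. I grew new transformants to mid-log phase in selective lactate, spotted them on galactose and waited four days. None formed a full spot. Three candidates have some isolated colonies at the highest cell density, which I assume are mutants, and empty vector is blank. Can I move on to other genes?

Keep those plasmids for one more experiment. Spontaneous mutants should turn up with empty vector too, so tally colonies from several independent transformants. If they keep appearing with the same three genes, that favors suppression.

Your candidates only begin to be overexpressed when Q97 does, and aggregation is largely complete about six hours later. Even Hsp104 can look patchy under those conditions. Give the cells a night in galactose before plating, which probably lets suppressors wear down Rnq1 seeds and protected cells take over.

Start fresh transformants from a single stock in lactate at 30°C, including vector and Hsp104. Transfer half of each culture to selective 2% galactose overnight. Normalize both halves and spot tenfold steps on selective galactose and glucose. Judge mainly the induced half, looking for smooth spots where induced vector still fails. Uneven glucose growth is acceptable, since Q97 kills during the preculture.

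This approach has not been tested widely, so tune the induction time with your two controls. Retransform any hits, confirm that Q97 is still made, and check Rnq1 solubility.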